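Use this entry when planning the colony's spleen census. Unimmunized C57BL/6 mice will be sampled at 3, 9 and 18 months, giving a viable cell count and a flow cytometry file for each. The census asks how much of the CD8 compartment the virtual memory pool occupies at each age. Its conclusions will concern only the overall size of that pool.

The usual approach is a single CD44hi CD122hi CD49dlo gate, whose weakness is that it merges Ly49+ and Ly49− cells that age differently. This matters when a trend is credited to either subset. For such claims, because results vary among labs, stain for Ly49 and compare the answers with and without the positive cells. The census concerns only overall size, so the single gate is correct.

1. Count viable cells from the entire spleen, because percentages alone cannot show whether a pool has grown.
2. Stain all ages with the same panel, so that technical differences do not resemble aging.
3. Select live singlet CD8 T cells, since dead cells and doublets can give false signals.
4. Gate CD44hi CD122hi CD49dlo cells, using low CD49d to exclude conventional antigen-experienced memory cells. Leave this gate whole, because both subsets belong in the total.
5. Multiply the gate's proportion of live singlets by the spleen count to obtain pool size. Enter that number and the percentage of CD8 T cells as the total virtual memory pool.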